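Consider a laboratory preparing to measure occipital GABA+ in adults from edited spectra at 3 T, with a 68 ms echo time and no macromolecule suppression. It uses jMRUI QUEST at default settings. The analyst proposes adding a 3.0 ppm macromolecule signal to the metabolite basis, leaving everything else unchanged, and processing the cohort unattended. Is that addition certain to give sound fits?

The unchanged settings matter here, because they leave the GABA peak free to broaden. So the answer is no. The addition is worth making, but the fits still need inspection.

Without it, GABA can spread over the feature at 3.2 ppm and leave a deceptively clean residual, while tracking grey matter fraction worse than fits with plain residual peaks. Adding the component brings this fitter's tracking into line and modestly improves overall agreement between methods. Broadening can nevertheless persist, and residual size will not reveal it.

Use a Gaussian centred at 3.0 ppm with a 14 Hz full width at half maximum, scale it to two protons, and report it summed with GABA. Next, display the components, baseline and residual on each scanner's mean spectrum between 2.8 and 3.4 ppm. Test a linewidth cap on about 20 spectra if the peak covers 3.2 ppm, and a stiffer baseline if the baseline enters the peak.

When such tests only change the scale, retain within-scanner comparisons. When they alter ranks or move groups unequally, reprocess the cohort with a model avoiding both faults and report both versions.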